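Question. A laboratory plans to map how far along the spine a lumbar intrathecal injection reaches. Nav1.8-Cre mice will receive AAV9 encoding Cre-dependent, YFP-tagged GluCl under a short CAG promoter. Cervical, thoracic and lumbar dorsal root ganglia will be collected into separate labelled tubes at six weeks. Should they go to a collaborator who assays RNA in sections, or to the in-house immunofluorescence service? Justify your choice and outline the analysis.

Model answer. One might fear that pooling will obscure the spatial pattern, but each level is being kept separately.

More important is that the edge of a distribution is to be located using a protein that may be scarce even at its centre. When signal per cell is close to background, the place where labelled cells disappear can reflect the limit of detection as much as the limit of delivery.

In this experiment, the protein is a tagged membrane channel, which probably accumulates less than soluble GFP. After intrathecal delivery it can be too faint for reliable immunofluorescence scoring. Counts would probably be low, by an unknown margin, and the laboratory might declare distant ganglia untouched when they express the transgene.

The ganglia should go to the collaborator for amplified in situ hybridisation, since detecting the tag's mRNA doesn't require abundant protein. Fixed, RNase-free cryosections are pretreated with peroxide and protease, hybridised with an eGFP probe for two hours at 40°C, developed, and costained for neurons. A positive-control probe checks RNA quality. At each level, about 300 neurons per mouse are scored against a cutoff of the mean plus two standard deviations from negative-probe sections. Identically injected Cre-negative mice show how much of the signal is leak.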